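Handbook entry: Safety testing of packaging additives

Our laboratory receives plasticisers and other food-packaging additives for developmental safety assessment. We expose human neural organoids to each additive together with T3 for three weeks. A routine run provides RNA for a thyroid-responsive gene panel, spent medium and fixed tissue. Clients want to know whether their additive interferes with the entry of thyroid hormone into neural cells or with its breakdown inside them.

Base the report on how much T3 disappears from the medium. Never clear an additive because HR, KLF9 or DIO3 failed to fall. During chronic T3 exposure, inhibitors of either transport or deiodination can push these transcripts above the T3-only level.

1. Alongside the additive, run vehicle, 20 nM T3, T3 with 100 µM silychristin, and T3 with 30 µM iopanoic acid. The drugs provide references for MCT8 and deiodinase inhibition, respectively. Add organoid-free T3 wells to account for losses unrelated to tissue.

2. Give compounds 24 hours before T3 so that they can act first, then maintain both.

3. Sample at one fixed interval, 48–72 hours after the last complete medium change, because depletion depends on time. Use six to ten organoids in 4 mL for LC-MS/MS, or single organoids in 96-well plates for T3 ELISA.

4. Calculate depletion = 1 − (T3 with organoids / T3 without organoids). Expect T3-only cultures to remove roughly four fifths, and inhibited cultures about half that or less.

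5. Accept the run only if the positive control clearly lowers depletion. Set cutoffs from pilot batches, because lines differ. Check size and apoptosis, because a toxic additive also reduces consumption.

6. Quantify 3,3′-T2 and its product 3′-T1, since the intermediate alone can mislead. When depletion falls, an unchanged T2 / (T2 + T1) suggests impaired transport. A share approaching one suggests impaired deiodination.

7. Compare summed metabolites with T3 lost, in moles, to reveal unaccounted hormone. Recovery after short exposures may be only half to three quarters.

8. Use qPCR and SOX2-positive nuclear counts as support. Inhibitors should soften the T3-driven fall in the positive fraction, which bulk SOX2 RNA can miss.

These expectations rest on one laboratory's high-dose work, and off-target effects remain possible. Recheck them with both references before using lower doses, T4, genetic MCT8 loss or barrier models.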